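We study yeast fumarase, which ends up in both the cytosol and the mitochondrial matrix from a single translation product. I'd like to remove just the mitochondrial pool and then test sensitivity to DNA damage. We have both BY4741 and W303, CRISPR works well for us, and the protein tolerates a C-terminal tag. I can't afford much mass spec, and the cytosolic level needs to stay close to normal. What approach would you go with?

I'd use CRISPR to delete the targeting sequence at FUM1, starting the protein at about its mature N terminus, and then tune expression to match the normal cytosolic level. Everything now stays in the cytosol, so the native promoter may overshoot. Build two or three weaker promoter versions alongside it.

Use W303, provided yours is RAD5+, since the common rad5-535 allele affects damage sensitivity. BY4741 works too, but produces more petites.

You can validate this without mass spec:

- Blot cytosolic and mitochondrial fractions for tagged Fum1, with Pgk1 and a soluble matrix marker such as Mdh1. Matrix leakage would inflate your wild-type cytosolic estimate.
- Check activity by following fumarate formation from malate at 250 nm.
- Compare wild type, the full deletion, your mutant and your mutant with wild-type FUM1 restored. Start with spot assays on 100 to 200 mM hydroxyurea and 0.01 to 0.03% MMS.
- Include another TCA cycle mutant, since impaired respiration can itself alter sensitivity. Use glucose, and check mtDNA by DAPI or qPCR because poor growth on glycerol is expected.

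If you need acute loss, try matrix-targeted mf-Lon with its C-terminal degradation tag on Fum1. That should preserve natural processing and distribution. In ade2 W303, degradation starts only once adenine runs low, so shift cells to synthetic medium with 1% glucose and 0 to 2 mg/L adenine for about four hours. This may not work in BY4741, which makes its own adenine. Starvation slows growth and could itself alter damage sensitivity, so treat no-protease and untagged controls identically. Depletion may be incomplete, so check both pools under your assay conditions first.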